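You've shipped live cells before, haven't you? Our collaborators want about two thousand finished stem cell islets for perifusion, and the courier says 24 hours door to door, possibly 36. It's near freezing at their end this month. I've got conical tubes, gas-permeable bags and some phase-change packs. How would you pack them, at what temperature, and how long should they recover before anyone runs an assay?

I'd ship them in gas-permeable bags at about 18 to 22°C and allow 24 to 48 hours of recovery. Room temperature lowers oxygen demand, and 36 hours is usually manageable if they're protected from the cold.

- Send 20 to 30% extra, split between two bags. Use fresh final-stage medium with its usual albumin and 10 to 25 mM HEPES, at roughly 25 to 50 clusters per mL, and remove the air bubbles.
- Lay the bags flat so the clusters don't pile up, inside a leakproof secondary container with absorbent material and some air space.
- Surround that with phase-change packs in a thick insulated box. Check that yours are rated for about 22°C, and condition them at around 25°C so they're liquid and release heat as they solidify.
- Add a temperature logger, label the box against freezing or refrigeration, and ship Monday or Tuesday. Send recovery medium too.
- On arrival, they should go into fresh medium at 37°C and 5% CO2 in low-attachment plates. Check viability the next day, and favor 48 hours of recovery if they arrived late or ragged.

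Conical tubes are a workable fallback, filled nearly full and laid sideways, though oxygen supply is poorer. If you can, test the box with a logger in the cold room for 36 hours first. Keep some clusters at home and assay them the same day to reveal any shipping effect.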